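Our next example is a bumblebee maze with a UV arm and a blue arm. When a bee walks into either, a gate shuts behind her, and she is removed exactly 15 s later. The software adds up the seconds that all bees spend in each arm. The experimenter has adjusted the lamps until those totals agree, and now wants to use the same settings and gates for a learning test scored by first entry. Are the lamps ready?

Look at the gate: it gives every bee one entry and a stay of exactly 15 s. The total for UV is simply 15 times the number that chose UV, and the same goes for blue. Equal totals mean equal first choices.

Why would we even hesitate? In an open maze, the animal decides both where to go and how long to remain. Time is then roughly the fraction entering multiplied by the mean stay. If one light holds animals longer, you tend to dim it until it loses enough entries to even out the time. With stays twice as long, it would get only about a third of first choices, although the totals looked perfect.

Here, a bee's willingness to linger never reaches the data, because the experimenter sets the stay. The calibration already measures what the test will score.

So yes, use these lamps. Confirm the balance with fresh bees as you would any calibration, requiring the confidence interval to fall within a preset margin, and give controls the same light exposure as the trained group.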